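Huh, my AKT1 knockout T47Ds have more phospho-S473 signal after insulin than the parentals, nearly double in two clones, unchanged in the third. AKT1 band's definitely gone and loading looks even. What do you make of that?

Most likely you're seeing AKT2, plus any AKT3, being phosphorylated harder. Standard phospho-S473 antibodies also recognise S474 on AKT2 and S472 on AKT3, and insulin signals well through AKT2. Losing AKT1 can weaken negative feedback, both from mTORC1 and S6K onto IRS1 and through FOXO-controlled receptor expression, so the remaining isoforms get more drive. The two clones may also simply make more AKT2.

The third clone could have adapted differently, and even an unchanged signal without AKT1 suggests some compensation. Ordinary clonal variation is the other serious candidate, though, since single clones can differ twofold from a parental population without any editing. I wouldn't yet attribute the doubling to the knockout.

The quickest check is to blot your existing lysates for AKT2-specific phospho-S474, total AKT2, AKT3 and pan-AKT. More AKT2 with proportionally more phosphorylation points to abundance, while more phosphorylation per AKT2 points upstream. In that case, look for raised IRS1, insulin receptor or IGF1R and reduced phospho-S6K. If the isoform antibody is ambiguous, immunoprecipitate AKT2 and probe with your usual S473 antibody. Add phospho-T308, phospho-PRAS40 T246 and phospho-FOXO, because more S473 doesn't necessarily mean more AKT output.

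For the repeat, match confluence, starve overnight and collect at 0, 5, 15 and 60 minutes after 10 nM insulin, in three independent experiments with unsaturated exposures. T47D growth medium usually contains insulin, so leave that out during starvation too. The zero matters because T47D carries PIK3CA H1047R, and you want to distinguish a higher baseline from a bigger or longer response.

To tie it to AKT1 loss, re-express AKT1 near its normal level in a high clone and see whether AKT2 phosphorylation falls, or compare a fresh knockout pool with a control-guide pool. If neither shows an effect and control clones scatter just as widely, it's clonal variation.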